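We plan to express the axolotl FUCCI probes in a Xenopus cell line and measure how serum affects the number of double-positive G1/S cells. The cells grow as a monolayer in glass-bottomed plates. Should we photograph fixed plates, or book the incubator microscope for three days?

Best answer: You're carrying an identification rule into a new species, where it may catch additional populations. In mouse colon, for example, the standard markers for dendritic cells also select some macrophages. Your extras would be cells approaching division, which would exaggerate G1/S.

In axolotl cells, these probes can overlap at G1/S and again from G2/M through mitosis. Reports conflict, and in frog cells it's just a suspicion. So book the microscope and follow complete cycles, noting whether mVenus returns before division.

If it does, later fixed plates will need EdU until fixation, for longer than G2 plus mitosis but too briefly for labelled daughters to reach G1/S. Take those timings from your films. Then score unlabelled double-positives as G1/S and labelled ones as G2/M.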